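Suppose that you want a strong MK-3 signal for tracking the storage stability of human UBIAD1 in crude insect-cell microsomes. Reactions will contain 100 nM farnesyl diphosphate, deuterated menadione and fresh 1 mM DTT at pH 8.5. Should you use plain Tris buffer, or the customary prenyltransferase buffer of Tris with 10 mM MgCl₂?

A shortage of reductant is unlikely, since the DTT is fresh and ten times the level at which activity plateaus. The real question is whether a family's standard supplement suits this particular reaction. Such defaults do harm when a substrate responds against the family pattern. With microsomal UBIAD1, added magnesium can suppress MK-4 formation from geranylgeranyl diphosphate, which runs best with none.

Here, however, the sole donor is farnesyl diphosphate. In these microsomes and at this concentration, its reaction, like that of geranyl diphosphate, is stimulated up to 30 mM.

Choose the customary buffer and keep it for every storage time. Findings differ among laboratories, so check magnesium and pH afresh if you move to another donor or type of preparation.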